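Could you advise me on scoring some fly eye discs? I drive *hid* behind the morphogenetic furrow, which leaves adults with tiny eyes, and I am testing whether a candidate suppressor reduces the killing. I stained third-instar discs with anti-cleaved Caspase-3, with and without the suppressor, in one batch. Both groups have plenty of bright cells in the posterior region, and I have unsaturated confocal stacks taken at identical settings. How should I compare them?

Measure the Caspase-3 signal you already have within the region that expresses *hid*. On each maximum projection, outline the tissue behind the furrow, preferably with the genotypes hidden. Choose one threshold that captures the labeled cells and apply it to every image. Divide positive pixels by all pixels inside the outline, then compare the groups with each disc as one observation. Describe any difference as a change in labeled area, since fixed tissue does not give deaths per hour.

This antibody becomes a concern when the question is how much death occurs in normal discs. It can leave those nearly blank even while it labels induced death well. Both of your groups have strongly induced death and clear labeling, so the marker suits the job and you need no further stain.

If you later want to describe unmanipulated discs, check anti-cleaved Dcp-1 in your own controls first. It may show additional cells just ahead of the furrow, although results differ between labs and a blank would not prove that death is absent.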